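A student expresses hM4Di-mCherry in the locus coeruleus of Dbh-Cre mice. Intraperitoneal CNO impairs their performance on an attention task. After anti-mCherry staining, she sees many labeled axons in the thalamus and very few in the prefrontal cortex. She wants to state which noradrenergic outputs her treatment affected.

**1. Most people would first read the stain as a projection map. What does it actually show?**

It shows where receptor accumulates. Axons can carry too little fusion protein to detect, even with antibodies.

**2. Could prefrontal output have been reduced?**

Yes. Systemic CNO inhibits cell bodies, which can lower output through unstained axons too. Even "predominantly thalamic" may overstate the specificity.

**3. What should she do?**

She should check her construct against matched, identically stained mice expressing unfused mCherry, confirm similar cell-body labeling, and treat any wider territory as potentially affected.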